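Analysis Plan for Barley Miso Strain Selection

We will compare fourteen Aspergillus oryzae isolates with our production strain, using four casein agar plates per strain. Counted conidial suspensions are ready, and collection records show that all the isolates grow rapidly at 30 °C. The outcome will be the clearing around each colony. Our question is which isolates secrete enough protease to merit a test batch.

The customary analysis would rank halos straight from the incubator. We will not use it, because colonies can overrun their own clearing, and moving the reading earlier may catch too little enzyme.

Instead, plates of equal depth and composition will receive about 1,000 conidia and grow for 3 days at 30 °C. We will mark and photograph the edges, then store the plates wrapped at 4 °C for 7 days. This halts expansion while proteolysis continues past the margin.

On day 10, we will flood with 0.4 M trichloroacetic acid and tabulate colony diameter C, clearing diameter H, and the primary outcome, (H − C)/2.

A photographed pilot must first show stationary colonies, clearing beyond a known producer, and opaque blanks. Crowding will prompt a shorter growth phase for all strains.

Since this schedule's ability to resolve close strains is untested, we will interpret only large differences. Zero widths will not be taken as absence of protease. Shortlisted isolates will undergo supernatant assays at process pH and temperature, and their ranking in koji may still differ.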